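Dear colleague,

An ingredient added generously to keep conditions steady can end up steering the experiment, because small chemical effects grow with concentration.

Microbiologists use strong phosphate to hold broth mildly acidic while testing organic acids on bacteria. The buffer can be harmless alone, yet make an acid far more inhibitory, possibly by raising ionic strength. The acid then takes all the blame.

Physiologists replace glucose with sorbitol when controlling osmolarity around lymph vessels. The vessels contract less often even at unchanged osmolarity, perhaps because they metabolise it. In both cases, part of the answer comes from the supporting solution. That brings me to your project.

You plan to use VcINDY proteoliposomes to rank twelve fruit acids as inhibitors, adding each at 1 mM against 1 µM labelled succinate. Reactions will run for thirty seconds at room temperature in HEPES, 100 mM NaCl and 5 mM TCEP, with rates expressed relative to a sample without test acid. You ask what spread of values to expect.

Your solution also contains an unquestioned helper in great excess, where slight affinity is enough to matter. TCEP stands where the phosphate and sorbitol stood, and with three carboxylates it is effectively a thirteenth test acid, at five times the dose of the others. As with sorbitol, the reference itself will be depressed. Expect background counts throughout, and a ranking made of noise.

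Although TCEP looks too cumbersome for a succinate site, 5 mM abolishes VcINDY uptake, probably by binding the protein. Unlike the phosphate effect, this shows up without any test acid, so a simple pilot can expose it. Compare no reductant with 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol, including protein-free blanks and matching final pH, sodium and potassium. Only the higher TCEP dose should inhibit. Then rank your acids without reductant or, if you need one, in a condition that preserves the full initial rate.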